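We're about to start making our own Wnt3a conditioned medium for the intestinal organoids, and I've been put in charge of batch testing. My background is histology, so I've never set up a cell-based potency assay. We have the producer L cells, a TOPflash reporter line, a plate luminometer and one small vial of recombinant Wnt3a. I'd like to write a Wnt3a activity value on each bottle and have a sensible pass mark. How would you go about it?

I'd label each bottle as a percentage of a reference batch that grows organoids well. Freeze single-use reference aliquots at -80°C, borrowing proven medium if possible. Save the recombinant Wnt3a as a positive control.

Seed about 20,000 reporter cells per well in a white 96-well plate. Next day, add test and reference media at 50, 25, 12.5 and 6.25% in triplicate, keeping serum constant and including unconditioned medium. Read luciferase after 18 to 24 hours, looking for at least tenfold induction by the reference.

Compare doses giving equal signal: a batch needing twice as much scores 50%. Start with a pass mark of 70%, then adjust it by growing organoids in your first few batches for three passages. Harvest with serum present, since Wnt3a loses activity without it.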